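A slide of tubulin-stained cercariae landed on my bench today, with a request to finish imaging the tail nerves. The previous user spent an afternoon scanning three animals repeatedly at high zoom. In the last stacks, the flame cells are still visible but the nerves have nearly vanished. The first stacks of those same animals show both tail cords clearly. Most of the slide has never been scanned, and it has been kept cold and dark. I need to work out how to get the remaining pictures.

The ordinary response is to blame photobleaching and move to fresh animals with less light. That would fail if the nerves had never been labeled, since no microscope setting can repair the preparation. Cercariae treated with Proteinase K often end up that way, with visible flame cells and no neural tubulin signal, and they call for a new batch made without the enzyme.

Here, though, the same animals had clear cords when imaging began. Their epitopes survived preparation and bound antibody, and the signal disappeared on the microscope. Bleaching explains this well, because thin fibers sink into the background sooner than dense bundles of cilia. I will keep the slide and proceed normally.

First, I will let it reach room temperature in the dark and choose an area well away from the scanned fields. I will find straight, intact tails by transmitted light so that searching costs little fluorescence.

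Next, I will use one spare animal to set up. I will choose the lowest laser power that separates the cords from background, keep the dwell time short and use little averaging. I will set the exposure for the nerves, since they are the subject of the pictures.

Then I will move to an untouched animal, limit the stack to the depth of the tail, and capture the tubulin channel in a single pass. Any nuclear channel can be collected afterward. I will record each stage position so that I do not return to an exposed specimen.

Last, I will check that both cords can be followed along each tail, save the settings with the files, and put the slide back in its box. Nothing here calls for changing the fixation or permeabilization.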